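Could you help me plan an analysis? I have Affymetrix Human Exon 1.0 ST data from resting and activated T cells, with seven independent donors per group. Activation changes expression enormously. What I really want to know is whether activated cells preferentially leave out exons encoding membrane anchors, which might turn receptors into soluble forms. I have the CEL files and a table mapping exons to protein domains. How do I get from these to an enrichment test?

Most people would start with PLIER exon estimates and IterPLIER gene estimates, subtract them, and look up the domains of the skipped exons. That could mislead you badly. IterPLIER gene changes tend to be larger than PLIER exon changes, so exons in induced genes falsely appear skipped and those in repressed genes appear included. If activation induces many membrane receptors, you could get your predicted enrichment from expression alone. Stricter thresholds would not rescue it.

1. Use RMA at both levels, which is the most important decision. With your array's library files, run `apt-probeset-summarize -a rma` with core probesets supplied through `-s`, then again with core meta-probesets through `-m`. Both outputs are log2 and need no offset or transformation.
2. Add `-a dabg` to the exon run and supply the antigenomic background probes. Count an exon as present in a group if p < 0.05 in at least four of its seven samples.
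3. Keep uniquely hybridizing exons present in either group. Require each gene to have at least half its exons present in both groups, and consider dropping genes below median expression.
4. Subtract gene signal from exon signal in every sample and test between groups, correcting for multiple testing. The activated minus resting difference is the splicing index, SI = ΔE − ΔG. Negative values suggest skipping.
5. Plot SI against ΔG before looking at domains. Their correlation should be near zero.
6. Count significant skipped and included exons separately for induced and repressed genes. Splits from about 30:70 to 70:30 are ordinary. If you see roughly 90:10, reversing with gene direction, stop and recheck the summarization.
7. Test whether anchor-encoding exons are overrepresented among skipped exons, using all exons that passed step 3 as the background.
8. Confirm the key receptors by RT-PCR with primers in flanking exons. RMA avoids this directional bias, but there is no good evidence that it identifies individual events more accurately.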